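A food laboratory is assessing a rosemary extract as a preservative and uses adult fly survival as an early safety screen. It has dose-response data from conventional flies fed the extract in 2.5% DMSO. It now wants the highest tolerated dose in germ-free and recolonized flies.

If causes of death act independently, observed survival is B × V × E, the chances of surviving background causes, vehicle and extract. Dividing by vehicle-control survival, B × V, isolates E.

However, 2.5% DMSO can kill germ-free adults that would tolerate it with their usual microbes. As V falls, the ratio grows noisy, and independence may fail. Solvent-free controls reveal V but repair neither problem.

Therefore, keep V near one by starting every group at 0.25% DMSO, using 400× stocks. Evidence for that level is limited, so compare vehicle with solvent-free food in each condition, including recolonized flies, and go lower if survival differs.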